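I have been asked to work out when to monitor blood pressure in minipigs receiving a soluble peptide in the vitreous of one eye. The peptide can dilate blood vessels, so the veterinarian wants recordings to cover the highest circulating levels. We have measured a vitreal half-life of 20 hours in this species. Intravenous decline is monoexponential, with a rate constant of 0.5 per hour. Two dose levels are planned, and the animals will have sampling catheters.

The usual calculation treats loss from the vitreous as immediate entry into blood, overlooking any time spent in between. It puts our peak near 6 hours. With a slow intermediate stage, the peak could come a day or two after dosing, when the recorders might already be off.

I therefore need two simulations. In both, the vitreal amount A starts at the dose and follows dA/dt = −k1·A. The direct version gives the central amount C as dC/dt = k1·A − k5·C. The delayed version adds a transit amount B, with dB/dt = k1·A − k2·B and dC/dt = k2·B − k5·C. Both B and C start empty, and concentration is C over central volume V. Monoexponential intravenous decline lets me omit a peripheral compartment.

I will hold k1 at 0.035 per hour and k5 at 0.5, confirming that the rates were fitted with proportional weighting. V comes from the intravenous data.

There is no established way to scale k2 between species or drugs, so I will start at k1 and go threefold either way. The peak falls near ln(k2/k1)/(k2 − k1) + 1/k5, or 1/k1 + 1/k5 for equal rates. That gives about 31 hours, with a range of 18–50.

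Support for transit rests on very few compounds, and some large molecules peak well within one vitreal half-life, so our own samples must decide. I will ask for recordings from dosing through 60 hours, with blood at 0.5, 1, 2, 4, 6, 9, 12, 18, 24, 32, 40, 50, 60, 90 and 120 hours.

If concentrations scale with dose, I will fit a shared k2, leaving the measured rates untouched. A poorly determined V can also be fitted, provided it remains inside its intravenous confidence interval. Total exposure is identical under both versions, so I will judge them by the climb, maximum and decline, keeping the simpler one if k2 proves far larger than k1.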